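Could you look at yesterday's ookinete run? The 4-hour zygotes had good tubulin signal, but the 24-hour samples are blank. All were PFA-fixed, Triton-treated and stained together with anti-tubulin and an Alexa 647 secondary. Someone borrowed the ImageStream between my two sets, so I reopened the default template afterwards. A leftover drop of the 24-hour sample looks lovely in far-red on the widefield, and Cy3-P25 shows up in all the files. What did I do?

You most likely acquired the 24-hour set with the 642 nm laser off or turned down, because the default template didn't restore your settings. The widefield image shows that the staining worked, and Cy3 is excited by the 488 or 561 nm laser, so P25 would still appear.

Open one file from each set in IDEAS and compare the recorded acquisition settings, checking these in order:

1. Check the 642 nm laser power. If it was off, the tubulin signal cannot be recovered and you need to reacquire. If it was merely low, you may see faint structures, but the intensities won't be comparable.

2. See whether the far-red channel was collected. Alexa 647 is normally in Ch11 on a two-camera instrument or Ch05 on a single-camera one. A disabled channel also means reacquiring.

3. If both match, inspect the raw pixel values without compensation. Signal there means that the display range or compensation matrix is hiding it, which you can fix in analysis.

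Keep whatever remains of the 24-hour sample dark at 4°C and book a slot soon, as fixed, stained cells usually keep for several days. Load the settings from your good 4-hour raw file, or copy them by hand, including all laser powers, magnification and flow speed. You only need about 20 to 50 µL, so top up a small remnant with PBS. Before recording, confirm that P25-positive cells show unsaturated far-red signal and that your collection gate includes elongated ookinetes, which a round-cell singlet gate can discard. Rerun some 4-hour sample too, if you have it, to link the two sessions.

If there isn't enough left, use the widefield for tubulin morphology. Yesterday's P25 and brightfield images should still give you shape and conversion rates, provided the default gate kept both round and elongated cells.

Once it works, save your own named template and reload it whenever someone else has used the instrument.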